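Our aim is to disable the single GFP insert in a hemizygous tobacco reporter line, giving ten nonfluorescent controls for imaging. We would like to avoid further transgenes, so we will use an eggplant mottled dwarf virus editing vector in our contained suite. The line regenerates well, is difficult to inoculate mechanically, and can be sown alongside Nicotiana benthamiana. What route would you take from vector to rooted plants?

Your vector must pass through an intermediate host, and your edits through a regeneration step. At such handovers, the simple forecast can fail: the strongest sink need not end up best supplied, and the cells that grow need not represent those that were treated.

For you, the tempting choices are to use the reporter line as a scion and to read its leaf indel percentage as the yield of controls. The first gives about a third of the attainable editing, probably because scions are less thoroughly infected. The second overstates recovery about twofold, apparently because infected cells make shoots less readily.

Use the reporter tobacco as the rootstock, leaving several leaves and axillary buds. Graft N. benthamiana on top, allow a week of healing at 27°C and 80% humidity, and then apply fresh vector sap to two scion leaves. Sequence young, symptomatic rootstock leaves and culture the most edited. At 50% indels, expect roughly one edited plant in four. Some will be chimeric or retain fluorescence, so raise about seventy and confirm each control by sequencing and imaging.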